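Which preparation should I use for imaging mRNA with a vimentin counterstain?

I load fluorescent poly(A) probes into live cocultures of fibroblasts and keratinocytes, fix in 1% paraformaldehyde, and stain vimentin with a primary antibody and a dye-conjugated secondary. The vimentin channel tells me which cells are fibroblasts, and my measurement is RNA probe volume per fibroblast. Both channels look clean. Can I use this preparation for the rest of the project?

The natural first choice is to keep the paraformaldehyde protocol that already stains well, and here that is correct. Good staining can mislead when live-hybridized probes are paired with vimentin in a proximity ligation assay, because methanol and acetone can yield more puncta from cells that look much the same. You are measuring only probe fluorescence, with an ordinary counterstain to identify cells, so that shortfall cannot affect your readout. Continue with your fixation, hold its timing and your imaging settings constant, and use single-label controls to check for bleed-through.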